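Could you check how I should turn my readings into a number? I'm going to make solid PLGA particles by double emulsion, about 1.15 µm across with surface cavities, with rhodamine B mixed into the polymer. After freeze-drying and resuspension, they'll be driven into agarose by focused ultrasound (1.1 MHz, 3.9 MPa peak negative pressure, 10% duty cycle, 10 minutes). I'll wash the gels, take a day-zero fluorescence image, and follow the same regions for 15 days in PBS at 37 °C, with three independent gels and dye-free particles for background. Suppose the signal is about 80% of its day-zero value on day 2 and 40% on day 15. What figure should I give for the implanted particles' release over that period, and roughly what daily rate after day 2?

The camera responds to fluorescent rhodamine in the imaged region, whether inside or outside particles. Dye-free particles account for scatter and autofluorescence. Free rhodamine diffuses out of such a small region in minutes to hours, whereas 1.15 µm particles are much larger than typical agarose pores and should stay lodged. Over days, the corrected signal therefore mainly follows dye retained in the particles.

If there were no release at all, the signal should stay nearly flat. A few ordinary exposures would bleach far too little to remove 60%, and rhodamine B fluorescence is fairly insensitive to moderate acidification. Heavy loading could hide some release, because self-quenching eases as dye leaves. That would make the estimate low, but nothing given indicates such loading, and the signal falls without the initial brightening that strong quenching can produce.

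Resuspension and ten minutes of ultrasound could also strip dye before imaging begins. That would matter for a percentage of the original loading, but it does not affect release measured from the implanted, washed state. Any liberated dye surviving the wash could inflate the early drop. Even if it explained that entire drop, release would be 40 out of 80, or 50%, and washing should make the real error considerably smaller. The loss in signal after day 2 would be unaffected.

The figure to give is about 60% release over 15 days, estimated from fluorescence loss and relative to the dye present at day zero after implantation. For each gel, subtract background, calculate 100 × (1 − signal/day-zero signal), and then average the three gels. About 20% is released in the first two days and another 40% over the following 13, giving an average of roughly 3% of the day-zero content per day after day 2.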